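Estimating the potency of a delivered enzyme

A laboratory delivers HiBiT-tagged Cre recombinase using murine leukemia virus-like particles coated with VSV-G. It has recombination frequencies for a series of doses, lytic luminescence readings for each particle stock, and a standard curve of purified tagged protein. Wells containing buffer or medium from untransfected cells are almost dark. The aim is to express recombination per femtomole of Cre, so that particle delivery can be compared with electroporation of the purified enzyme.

Neither control well contains particles. MMLV particles bearing VSV-G can produce light in the lytic assay without any HiBiT, and counting that light as Cre inflates the dose and understates potency. The error is about 1% when tagged particles read a hundredfold above untagged ones, but for scarce cargo the entire apparent dose may be background.

Before calculating potency, make about three independent preparations carrying untagged Cre, concentrated exactly like the tagged stocks. Determine particle content by p30 ELISA. Read both kinds neat, at 1:10 and at 1:100 on one plate with buffer and standards. After subtracting buffer, use readings in the linear range to calculate

S = T − U × (Pt/Pu),

where T and U are the tagged and untagged signals, and Pt and Pu are the corresponding particle inputs.

Convert S to femtomoles only if it exceeds three standard deviations of the untagged preparations at that input, and confirm marginal values by Cre immunoblot. Below this threshold, Cre is undetected above particle background, and potency per femtomole cannot be calculated even if recombination occurs.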